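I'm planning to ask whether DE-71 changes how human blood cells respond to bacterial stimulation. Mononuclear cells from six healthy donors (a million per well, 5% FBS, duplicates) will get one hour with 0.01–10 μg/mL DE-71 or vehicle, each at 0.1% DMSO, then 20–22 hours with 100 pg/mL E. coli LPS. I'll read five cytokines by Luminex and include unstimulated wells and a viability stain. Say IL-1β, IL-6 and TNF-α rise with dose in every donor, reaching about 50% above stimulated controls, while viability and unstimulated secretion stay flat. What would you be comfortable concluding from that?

The comparison is between wells sharing a donor, cell number, serum, LPS dose and incubation time, so the question is whether anything besides DE-71 fails to cancel. DMSO is one candidate, since it can alter LPS-induced cytokine release. However, it is present at 0.1% in the controls and at every dose. Any shift it causes is shared, and a constant solvent concentration cannot generate a dose trend. It would have to interact strongly with DE-71 to change the interpretation, which is unlikely at this level.

Endotoxin carried in with the DE-71 would not cancel, because it would rise with dose, and 100 pg/mL LPS can leave room for a greater response. However, raising secretion by half would probably take at least tens of pg/mL of extra LPS, as a rough estimate. Monocytes respond to that amount on its own, so the wells given DE-71 without LPS should show it. Their flat secretion argues strongly against meaningful contamination.

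Cell injury could also distinguish treated from control wells, particularly by releasing IL-1β, and overall viability can conceal some loss among the minority monocytes. Yet IL-6 and TNF-α depend on new synthesis and are not held in large stores. A parallel rise in all three with unchanged viability is poorly explained by leakage.

It would be reasonable to conclude that DE-71 dose-dependently enhances LPS-stimulated pro-inflammatory cytokine secretion by human mononuclear cells in vitro, by up to about 50% and consistently across these six donors, without detectable cytotoxicity or stimulation on its own. The doses should be reported as nominal concentrations in 5% serum, since these lipophilic compounds partition into protein, cells and plastic. The mechanism, and whether the same happens at everyday human exposures, would remain separate questions.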